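Neutralization assays are meant to show which HIV strains an antibody acts against. The customary pass mark is 50% inhibition, but some antibodies level off below that on many strains, whatever the dose. Their real activity is recorded as none.

DNA fingerprinting of Listeria innocua in food plants has a similar weakness. Some persistent strains give no pattern with one of the two standard enzymes, possibly because their DNA is methylated, so demanding both patterns hides them. Each rule consistently shuts out one sort of true positive.

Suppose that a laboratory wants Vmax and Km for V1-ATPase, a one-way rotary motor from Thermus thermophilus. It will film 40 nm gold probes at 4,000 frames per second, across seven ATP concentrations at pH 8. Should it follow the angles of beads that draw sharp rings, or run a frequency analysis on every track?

A sharp ring is another pass mark that real activity can miss. Rotors with blurred orbits would disappear like the partly inhibited viruses and untypeable bacteria. In the related F1-ATPase, ring picking can lose most rotors and favor slow ones, cutting Vmax by about a fifth behind a normal Km and a good fit. V1 may do likewise, though that needs checking.

Take the second route for both choosing and timing beads, since angle tracking undercounts noisy turns. Compute each spectrum of x + iy, accept beads whose forward power exceeds reverse power by a margin that ATP-free beads almost never reach, and take speed from the peak of the difference. Then compare spectral speeds of ringed and ringless rotors, which should reveal whether V1 shares the bias.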